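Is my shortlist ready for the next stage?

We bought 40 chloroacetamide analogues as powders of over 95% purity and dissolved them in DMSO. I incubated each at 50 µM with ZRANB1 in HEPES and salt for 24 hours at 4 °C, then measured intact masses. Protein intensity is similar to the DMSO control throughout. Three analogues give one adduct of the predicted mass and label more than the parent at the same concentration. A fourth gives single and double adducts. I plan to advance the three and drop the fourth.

These peaks arise when a protein nucleophile, usually cysteine, displaces chloride, adding the compound's mass minus HCl each time. The adduct's share of the total protein signal estimates labelling.

That reading needs extra care when unpurified synthesis mixtures go straight into the assay. Leftover activated ester can modify the protein, and hydroxylamine added to destroy it can erase the signal of certain targets, ZRANB1 among them. Such screens need a quench tolerance check for each protein.

You started from pure powders, so neither reagent entered your wells, and your steady intensities are consistent with that. You need no quench or mock-reaction controls, and your interpretation stands.

Advance the three that beat the parent, and drop the fourth because it reacts at more than one site. Repeat the three from fresh solutions alongside the parent and DMSO, then measure enzyme inhibition. Stronger labelling can simply reflect a more reactive or greasier molecule, so follow with competitive profiling in lysate to see whether they prefer ZRANB1 to other deubiquitinases.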